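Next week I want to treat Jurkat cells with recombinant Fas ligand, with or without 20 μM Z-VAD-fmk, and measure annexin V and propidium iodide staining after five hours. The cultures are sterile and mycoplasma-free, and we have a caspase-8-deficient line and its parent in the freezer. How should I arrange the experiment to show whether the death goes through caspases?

Use the standard design. Protection by Z-VAD-fmk needs extra care in infected cultures, because the compound can inhibit a bacterial enzyme, as it does purified staphopain A from Staphylococcus aureus. Your wells will contain sterile cells and a recombinant ligand. With no microbial protease available as a target, the usual host specificity controls are enough.

Set up untreated, vehicle, inhibitor-only, ligand-plus-vehicle and ligand-plus-inhibitor wells. Match DMSO across the treatments, and add the inhibitor about an hour before the ligand. Include unstained and single-stained samples for the cytometer. Count all dying cells, including those positive for propidium iodide, so that a change in the form of death is not mistaken for survival.

Thaw the caspase-8-deficient line and its parent, confirm that both display Fas, and give them ligand without inhibitor. This covers the familiar possibility that the drug acts on other host proteases.

If both the inhibitor and the deficiency reduce death across independent repeats, report the Fas-induced death as caspase-dependent.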